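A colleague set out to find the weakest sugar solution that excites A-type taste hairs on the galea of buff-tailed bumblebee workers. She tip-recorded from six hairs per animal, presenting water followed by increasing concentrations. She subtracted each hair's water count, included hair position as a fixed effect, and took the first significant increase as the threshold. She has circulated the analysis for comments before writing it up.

The fourth to sixth hairs from the tip give larger water responses than the first three, and dissolved sugars can suppress that firing even when they do not stimulate the hair. The background is therefore unlikely to stay constant across her series.

Both of her corrections assume that it does. If a solution adds as many sugar spikes as it removes water spikes, subtraction shows no response. Her position term only shifts each position's whole curve up or down. Sorting cannot help, since water spikes are inseparable from those of the main sugar neuron. Her threshold may be too high, by an unknown amount.

She should retain only hairs 1–3 from every animal and fit their unsubtracted counts with `spikes ~ concentration + (1|bee) + (1|bee:hair)`, treating concentration as categorical. She should then give the lowest level significantly exceeding water, corrected for multiple comparisons, and the level beneath it.

Support for this positional difference is limited, so she should also plot her blanks by position and use a lactose series to examine the background that remains.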